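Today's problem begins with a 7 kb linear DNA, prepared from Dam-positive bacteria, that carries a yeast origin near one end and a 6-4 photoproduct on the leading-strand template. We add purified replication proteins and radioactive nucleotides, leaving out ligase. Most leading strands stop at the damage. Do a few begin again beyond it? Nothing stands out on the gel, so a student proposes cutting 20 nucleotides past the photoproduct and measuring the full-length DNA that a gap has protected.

That measurement would credit the replisome with too much re-priming. Some of the protected DNA can be lagging-strand daughters, which also escape a cut that close. You might offer to show that the survivors are duplex far downstream, but lagging-strand daughters are duplex there too. Both tests can give the answer you hoped for with the wrong molecule.

What separates them is how far the protection reaches. A re-priming gap can run beyond 85 nucleotides, while cutting out to that distance removes nearly all the contaminants. So give your template unique sites for three duplex-specific enzymes, at roughly 20, 50 and 85 nucleotides. Keep a long arm past the damage, say 4.5 kb, so that daughters unwound without restart migrate faster than full-length DNA.

After replication, cut near the origin, say 2 kb before the lesion, because leading strands begin at scattered positions. Run a native gel and electroelute the full-length band. Now set up three tubes, all with DpnI to remove unreplicated DNA. Add the nearest enzyme to the first, the nearest two to the second, and all three to the third.

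Run each digest under native conditions, then denature in a second dimension and look beneath the resistant full-length band. A re-primed daughter releases two nascent strands, one of 2 kb and one of 4.5 kb minus the gap. You see why we made the arms unequal. A lagging-strand daughter releases Okazaki fragments a few hundred nucleotides long. Pick the shortest window in which those fragments are gone and both long strands remain.

Then repeat with undamaged DNA, and again without an essential firing factor, because labelling unrelated to replication also gives full-length signal. Both strands must vanish each time.

Remember that you have destroyed molecules whose gaps end before your farthest cut, so you have a lower bound. These distances have only qualitative support from one system, and a primase that restarts closer would need recalibration. If you can already see restart strands directly, skip the enrichment.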